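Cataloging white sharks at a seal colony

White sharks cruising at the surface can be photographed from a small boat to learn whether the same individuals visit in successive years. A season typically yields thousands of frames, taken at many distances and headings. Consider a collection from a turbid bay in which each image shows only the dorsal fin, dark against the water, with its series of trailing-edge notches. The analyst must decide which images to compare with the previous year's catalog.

Select sharp, nearly perpendicular views of the complete fin, close enough to resolve small notches. Grade focus, contrast, angle, and visibility together, and reject oblique or obstructed frames, because foreshortening distorts notch shape and splash conceals the edge. Such screening is too strict when animals are recognized by depressed body scars, whose relief may show best at a slant. These images contain only fin outlines, so angled frames have no such evidence to contribute. Apply the standard broadside cutoff, compare each shark's best image with the catalog, and have a second examiner confirm matches.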